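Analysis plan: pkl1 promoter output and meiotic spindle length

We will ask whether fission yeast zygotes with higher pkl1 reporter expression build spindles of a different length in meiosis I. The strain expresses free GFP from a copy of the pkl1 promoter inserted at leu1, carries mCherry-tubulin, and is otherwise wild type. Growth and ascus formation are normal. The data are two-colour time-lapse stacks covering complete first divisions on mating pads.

Normal growth and asci would be insufficient assurance if GFP were fused to a motor, because such fusions can lose part of their function in meiosis I while passing both checks. Our GFP is a separate protein and every motor is native, so no comparison of tagged and untagged motors is required. We will measure mean background-subtracted cellular GFP at spindle onset, then regress metaphase plateau length on that value, including imaging day as a covariate. We will report the slope and its confidence interval as an association with reporter expression.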